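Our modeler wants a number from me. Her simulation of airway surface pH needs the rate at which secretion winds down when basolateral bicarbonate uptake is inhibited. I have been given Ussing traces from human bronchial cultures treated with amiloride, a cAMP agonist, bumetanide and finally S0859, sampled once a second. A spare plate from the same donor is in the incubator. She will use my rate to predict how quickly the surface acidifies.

Her model will treat whatever I send as loss of secretion, but the early trace holds two responses. S0859 also sets off a small, passing upward current that remains when CFTR is blocked. CaCCinh-A01 inhibits it, so calcium-activated chloride channels are the likely source. Fitting from time zero would build that current into her pH prediction.

The evidence comes from very few donors, so I will measure it on the spare plate, repeating the protocol with CFTRinh-172 ahead of the agonist. If S0859 looks like vehicle there, ordinary fitting will do.

Otherwise, I will find the lowest apical CaCCinh-A01 dose that eliminates the bump. It must also leave the cAMP response intact, since this blocker can inhibit CFTR. If both hold, I will record afresh and fit plateau + A·exp(−t/τ) after mixing.

Failing that, I will fit the old traces from where the control's bump ends. I can cross-check by subtracting the baseline-corrected control, but only if it comes back to its starting level. A lasting drop is real inhibition that I must keep.

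She gets 1/τ, labeled as including drug access, only if it is stable across later windows. If it drifts, she gets plateau inhibition.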